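Some differences remain invisible until a system is put under load. Cells short of SEC23A, a protein that helps export newly made cargo, transport small quantities at nearly normal speed. They fall clearly behind when cargo is plentiful, probably because the related SEC23B can no longer cope alone.

Zebrafish larvae on a cholesterol-rich diet offer a second example. Their fatty livers look dark under the microscope, but consistently so only after about two days of fasting, which possibly shifts fat into the liver. The mechanisms differ, yet in both cases observing the comfortable state understates a real effect.

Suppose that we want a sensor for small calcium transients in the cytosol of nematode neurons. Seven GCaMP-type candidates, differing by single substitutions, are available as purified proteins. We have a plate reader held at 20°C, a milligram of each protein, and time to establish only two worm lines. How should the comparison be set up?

We should ask what burden the neuron imposes that a well might lack. Here the counterpart of cargo or fasting is magnesium, which binds calmodulin and is absent from common calcium buffers. Those buffers could exaggerate every range and make a superior candidate seem unremarkable.

The particular behaviour has to be learned by measurement. In GCaMPs, millimolar Mg²⁺ can raise the fluorescence floor severalfold while leaving the calcium-saturated ceiling alone, and one mutation can greatly strengthen or weaken the effect. Whether it separates these seven is still open.

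Prepare calcium-free and saturating solutions at cytosolic pH, each with and without 1 mM free Mg²⁺, allowing for chelation. Read all candidates at equal concentration and rank their fold changes with magnesium. Because the transients are small, measure calcium affinity with magnesium present too. Choose the two lines from those values, and compare them under a natural stimulus.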